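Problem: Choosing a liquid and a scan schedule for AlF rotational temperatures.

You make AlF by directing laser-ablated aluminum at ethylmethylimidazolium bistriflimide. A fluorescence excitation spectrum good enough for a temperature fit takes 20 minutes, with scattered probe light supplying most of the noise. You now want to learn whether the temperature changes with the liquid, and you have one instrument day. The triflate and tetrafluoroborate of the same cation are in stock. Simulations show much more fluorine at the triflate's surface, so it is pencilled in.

Run the tetrafluoroborate, and base the schedule on measured AlF yields for each anion. Expect it to roughly match bistriflimide despite exposing much less fluorine. Expect triflate to give a tenth or less, although its CF₃ groups are nearly as accessible as those of bistriflimide. Competing chemistry is the likely cause, but the mechanism is unproven.

Because background dominates your noise, the scan time is the reference time divided by r², where r is the sample-to-reference signal ratio. For tetrafluoroborate, a cautious r of 0.9 gives about 25 minutes. For triflate, r = 0.07 gives nearly 70 hours. A triflate scan scheduled from the simulation would bury the weak rotational lines that constrain the temperature.

These starting ratios come from one apparatus, so check yours before scanning. Alternate sample and reference on a strong feature at identical fluence, integrating over ablation–probe delay and stopping before wall-scattered AlF returns. If the triflate temperature is essential, book a separate run at high fluence.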